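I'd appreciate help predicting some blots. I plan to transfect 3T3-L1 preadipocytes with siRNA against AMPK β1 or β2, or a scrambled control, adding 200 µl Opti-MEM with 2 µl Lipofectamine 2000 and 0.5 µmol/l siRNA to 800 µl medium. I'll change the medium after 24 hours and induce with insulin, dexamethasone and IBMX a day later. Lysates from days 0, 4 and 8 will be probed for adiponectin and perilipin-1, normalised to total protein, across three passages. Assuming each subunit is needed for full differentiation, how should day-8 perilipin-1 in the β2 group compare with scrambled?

Diluting the 0.5 µmol/l mixture fivefold gives 100 nmol/l siRNA, or roughly 1.3 µg of RNA with 2 µl of lipid. That is a generous dose with a somewhat lean but workable amount of reagent, and preadipocytes transfect more readily than mature adipocytes.

The main question is whether silencing lasts long enough. Induction comes two days after transfection and the last harvest ten days after, whereas strong knockdown typically lasts roughly five to seven days. Clonal expansion will also dilute the siRNA about two- to fourfold. However, the PPARγ and C/EBPα programme is established during the first two to four days of induction, largely within the silenced period. Cells that miss this window are unlikely to catch up fully by day 8, so recovery of β2 should soften the deficit without erasing it.

Cross-silencing of β1 is also conceivable, but efficient cleavage requires a near-complete match over about 19 nucleotides. The two genes differ enough that isoform-directed siRNAs should avoid this, and probing the day-0 and day-4 lysates for both subunits would confirm selectivity and persistence.

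On the stated assumption, day-8 perilipin-1 per unit of total protein should be lower in the β2 group than in scrambled. It should be nearly undetectable in both on day 0, then rise strongly in the control and less after β2 knockdown, with adiponectin following a similar pattern. A weaker band is likelier than an absent one, because knockdown is incomplete and β1 remains.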